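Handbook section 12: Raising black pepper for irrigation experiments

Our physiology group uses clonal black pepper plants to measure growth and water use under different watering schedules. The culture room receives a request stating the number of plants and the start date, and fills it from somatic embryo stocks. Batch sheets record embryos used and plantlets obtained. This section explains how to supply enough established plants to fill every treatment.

1. Maintain stocks in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, since multiplication is suppressed by 3% glucose.
2. **Convert in full-strength, hormone-free liquid SH containing 30 g/L glucose and no sucrose.** This choice matters most. Glucose builds robust taproots, and almost every plantlet should establish. Carrying sucrose forward gives poor roots and can leave half your pots empty, despite additional rooting on charcoal.
3. Shake 50 mg of torpedo to cotyledonary embryos per 50 mL at 25°C under 16-hour days. Change the medium on day 15 to replenish nutrients.
4. Inspect taproot girth, branching and glassiness around day 30, because weak plantlets also pass a rooted-or-not check.
5. Plant sturdy specimens straight into equal volumes of sand and potting soil. Enclose them in moistened clear bags for 15 days to limit drying.
6. Validate each new variety through hardening with three or more flasks per sugar, as the recipe is proven in few varieties and only indoors.
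7. Divide the requested number by your measured established plants per embryo, so that the batch size allows for losses at both stages.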